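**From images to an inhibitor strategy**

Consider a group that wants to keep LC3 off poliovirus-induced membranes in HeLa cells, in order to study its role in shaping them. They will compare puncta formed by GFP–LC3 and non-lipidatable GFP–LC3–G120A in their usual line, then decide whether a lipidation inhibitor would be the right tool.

The mutant will form very few puncta, making the inhibitor look suitable. Yet both reporters form puncta in infected ATG5 knockouts, which lack lipidation altogether. The group should therefore express each reporter at matched levels in knockout and parental cells, subtract each combination's mock count from its infected count, and co-stain for p62 and a viral membrane marker to distinguish aggregates from recruitment. On finding both reporters at viral membranes in knockouts, they should abandon the inhibitor strategy and deplete LC3 itself.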